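Read a frozen leaf's fluorescence hastily, and you will overestimate how much energy passes between its two photosystems. You assign the long wavelengths to photosystem I, but photosystem II has an emission tail there, and that stray light gets booked as transferred energy.

You can be fooled in a cell counter too. The inhibitor trans-Ned 19 glows in the channel used for a green reporter. Judge treated cells against untreated ones, and negatives turn positive, with a convincing dose response. Neither detector can tell which ingredient changed the light.

Now try a prediction.

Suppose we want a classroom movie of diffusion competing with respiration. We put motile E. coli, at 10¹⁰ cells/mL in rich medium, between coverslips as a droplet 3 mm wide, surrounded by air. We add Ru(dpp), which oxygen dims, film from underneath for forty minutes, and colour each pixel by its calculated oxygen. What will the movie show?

Again we are giving one ingredient credit for all the brightness. Our counterpart to the tail and the drug is the cells, although they take light away. Oxygen reaches only about 300 µm inward, and E. coli deprived of it stop swimming and fall. We then view the dye through a scattering carpet. Expect an aerated rim, a depleted ring, and a centre that seems to regain oxygen straight through the glass.

That centre is an artefact, and a density-matched control won't reliably rescue it, because mixed cells make no carpet. So record bright field as well. Draw the core's boundary anew in each frame, and zoom in to confirm that swimming has stopped. Colour that region grey, caption it "inferred anoxic", and calculate oxygen only for the swimming shell.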